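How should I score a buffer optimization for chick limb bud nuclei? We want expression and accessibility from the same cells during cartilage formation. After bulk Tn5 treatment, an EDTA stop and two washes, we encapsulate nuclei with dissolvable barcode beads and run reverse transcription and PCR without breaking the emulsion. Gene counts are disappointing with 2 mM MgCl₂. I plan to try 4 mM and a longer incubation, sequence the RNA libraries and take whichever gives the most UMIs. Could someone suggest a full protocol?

A winner chosen on UMIs alone could well be your worst ATAC condition. More magnesium and longer reverse transcription both improve RNA recovery while reducing the fraction of reads in peaks (FRiP). The likely explanation is that your stop and washes leave Tn5 and free adapters behind. Given magnesium, Tn5 attacks DNA from the lysed nucleus, and the adapters can prime stray amplification. You can suppress this and keep the RNA gain. All amounts below are final in the droplet.

1. Prepare 25 mM Tris pH 8.3, 30 mM NaCl, 0.2% IGEPAL CA-630, 8 mM DTT, 1.75% PEG8000, 1 M betaine, 0.5 mM dNTPs, 3.5 mM extra dCTP and 1 µM template-switching oligo, with enzymes, primers and RNase inhibitor.
2. Use 4 mM MgCl₂. Retitrate if you alter the nucleotides, since they bind it.
3. Most importantly, before making droplets, add 1 µM of a decoy duplex that your primers cannot amplify, to trap Tn5. Also add 0.5 µM of an oligo complementary to the Tn5 adapter, blocked at its 3′ end so that it cannot prime.
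4. Begin with reverse transcription at 42°C for 90 minutes. Fill the Tn5 gaps before the first denaturation.
5. From one batch of nuclei, run 2 mM, 4 mM alone, 4 mM with decoy, 4 mM with blocker and 4 mM with both. Sequence both modalities and downsample to equal depth. Success means roughly the FRiP of 2 mM with the UMIs per nucleus of 4 mM.
6. Count and discard reads from the wrong modality using the constant sequence after the barcode. Around half a percent is attainable, with under 0.1% of ATAC fragments crossing splice junctions. Neither figure detects genomic background, so you still need FRiP.

The support for this comes from mouse material, so do not skip step 5. One additive may do as well as two, and synergy is unproven. With a different Tn5 load or primer design, retitrate and confirm that the blocker leaves barcoding intact.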